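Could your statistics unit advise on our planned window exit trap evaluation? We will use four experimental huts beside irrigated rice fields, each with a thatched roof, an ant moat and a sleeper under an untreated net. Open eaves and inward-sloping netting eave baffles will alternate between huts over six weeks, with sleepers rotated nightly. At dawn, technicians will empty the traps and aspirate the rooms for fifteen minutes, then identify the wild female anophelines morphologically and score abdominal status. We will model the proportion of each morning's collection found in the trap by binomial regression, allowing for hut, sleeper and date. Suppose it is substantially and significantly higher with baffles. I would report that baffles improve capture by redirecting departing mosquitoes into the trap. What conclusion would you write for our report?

The morning collection contains only mosquitoes that entered and then failed to escape, and baffles can alter both steps. Other losses are less worrying. Moats limit scavenging by ants, while alternation and rotation balance huts and sleepers. Fifteen minutes of aspiration will miss some females in thatch, inflating the trap proportion, but should do so similarly in both arrangements unless baffles change where they rest.

Rough, illustrative numbers show what the proportion can establish. Suppose 100 females enter an open hut, 50 leave through the eaves, 20 enter the trap and 30 are aspirated. The trap holds 40 percent of the collection. If baffles admit the same 100 and redirect all the escapees, the trap holds 70 females, or 70 percent, as the proposed reading expects. However, baffles also narrow the entrance. If only 20 enter and behave in the same way, the trap holds 14. The proportion is still 70 percent, although capture has fallen. Findings differ between research groups on whether baffles actually produce a higher proportion with a flat or lower trap catch.

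The proportion could even rise without redirection. If baffles mainly exclude females inclined to rest indoors, the trap might still hold 20 while the room yields nine, again giving about 70 percent. Such strong selection is less likely, but rice fields can produce sibling species with different resting habits that morphology cannot separate. Adjusting for hut, sleeper and date cannot distinguish these cases, because neither entry nor eave escape is counted.

Redirection is plausible, but the proportion alone clearly risks overstating the benefit. The one addition needed is to analyse the nightly trap, room and total counts already collected, using negative binomial regression with the same adjustments, and to claim improved capture only if trap counts rise. The report should meanwhile read: "With baffles, a higher proportion of recovered female anophelines was found in the exit trap. This is consistent with redirection, but entry and eave escape were not measured, so it does not by itself establish that mechanism or show that more mosquitoes were trapped."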